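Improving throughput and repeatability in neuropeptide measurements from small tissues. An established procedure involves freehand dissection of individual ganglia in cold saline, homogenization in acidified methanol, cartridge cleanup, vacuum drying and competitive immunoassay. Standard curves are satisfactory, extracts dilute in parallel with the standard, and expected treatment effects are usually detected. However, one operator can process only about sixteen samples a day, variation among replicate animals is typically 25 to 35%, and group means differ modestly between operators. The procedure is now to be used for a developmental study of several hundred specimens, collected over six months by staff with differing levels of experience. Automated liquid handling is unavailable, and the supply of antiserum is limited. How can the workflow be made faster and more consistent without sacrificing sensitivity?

The best gain is likely to come from dropping cartridge cleanup, if validation allows, and separating dissection from batch processing. Operator differences most likely arise at dissection.

1. Test whether cleanup is needed. Split about ten extracts spanning the developmental stages, and assay them with and without it. Omit it if values agree, dilutions remain parallel and spike recovery is 80 to 120%. Otherwise, use 96-well extraction plates on a vacuum manifold.

2. Standardize dissection with photographed landmarks and a time limit. Where possible, take a larger, easily defined piece, which is faster and avoids damaging the ganglion. Qualify staff on about ten practice specimens. If the peptide is concentrated in a small, easily torn region, confirm that it is intact before freezing and log exclusions by stage, since losing it more often at fragile stages can mimic a developmental change.

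3. Freeze specimens immediately in low-binding tubes at −80°C, then bead-mill batches of 24 or more in a fixed volume of acidified methanol and dry them together.

4. Assay in duplicate at one dilution with a multichannel pipette. Titrate the antiserum and try smaller volumes with delayed tracer addition, which can save antibody and improve sensitivity. Aliquot enough for the whole study.

5. Spread stages across operators, dates and plates, and include a pooled control extract in every batch. Report peptide per ganglion, with body size recorded.

Pilot the scheme on left and right ganglia, where paired, giving one to each operator. If those agree closely, the remaining variation is largely biological and calls for tighter staging or more animals.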